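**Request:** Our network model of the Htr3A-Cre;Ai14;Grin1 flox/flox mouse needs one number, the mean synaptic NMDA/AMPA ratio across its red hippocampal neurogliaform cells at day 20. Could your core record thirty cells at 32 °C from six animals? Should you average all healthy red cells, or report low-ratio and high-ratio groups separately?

**Reply:** Labelled groups can conceal unaffected members, which weakens the apparent effect of a treatment. Heart researchers face similar mixing when an activation reporter, probably lagging, leaves activated fibroblasts among their negatives.

Your cells will be mixed too. This driver abolishes synaptic NMDA current in only about a quarter, and half keep ratios above 1. To learn what receptor loss does to a cell, we would classify each and use escapers as controls.

But you want the mean of the red population as it exists in this mouse. Escapers belong in that number, and splitting and recombining the groups would return the same value. We'll sample red cells without selection and average them all.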